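Picture a gel lane with no usable bands. Food microbiologists fingerprint *Listeria innocua* with two DNA-cutting enzymes, but some clones give no pattern with one, possibly because their DNA is methylated. Demand both patterns, and a factory's longest-standing residents can vanish from the records.

Now take single-cell genomics, where a deletion may be accepted only if every read from that chromosome copy agrees. Misaligned reads sometimes look intact, and so real deletions get rejected. Each field asks for a credential that some true cases cannot supply.

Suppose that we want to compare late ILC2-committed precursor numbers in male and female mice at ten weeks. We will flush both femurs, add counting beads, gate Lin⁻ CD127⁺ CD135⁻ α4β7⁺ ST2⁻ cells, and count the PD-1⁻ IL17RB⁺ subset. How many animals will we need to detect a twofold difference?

Before calculating, notice that we too demand a credential, borrowed from an earlier stage. Replication cannot restore a class excluded from every sample. Our second enzyme, our perfect agreement, is α4β7 positivity, and our missing residents are the late precursors themselves. We would be sizing a study around a few unrepresentative survivors, and could mistake a difference in brightness for one in abundance.

You need to know that these cells turn α4β7 down as they gain IL17RB. What they keep is IL18Rα, which goes only after ST2 arrives. So count live, single Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells at every level of α4β7, with fluorescence-minus-one controls to place the boundaries. Run a pilot that way in both sexes, and calculate your group size from the variation between those mice.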